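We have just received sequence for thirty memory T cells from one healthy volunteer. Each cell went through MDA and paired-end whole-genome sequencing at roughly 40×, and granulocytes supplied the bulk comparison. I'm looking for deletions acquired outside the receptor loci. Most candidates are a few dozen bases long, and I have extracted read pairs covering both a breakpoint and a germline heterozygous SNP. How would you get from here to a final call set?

Keep candidates with at least two deletion reads on one SNP allele, no more than one contrary read on that allele, and no deletion reads on the alternative allele. A lone contrary read is often a deletion read that was badly mapped or clipped. Forbid it and you should expect to miss almost a third of true events.

Apply this at every linked SNP, after rescoring reads against the breakpoint consensus. Granulocytes must cover the site and lack the deletion. Also reject candidates whose supporting pairs are over 40% inverted, or whose internal heterozygous SNPs average over 10% minor allele fraction.

Next, let each cell's data determine how much support is enough, because chimeras thin out as support rises while true deletions level off. Define T(c) = (candidates with c supporting reads)/(positions with c phaseable reads). Fit T(c) = k1 + E(c), using E(c) = k2·exp(−k3(c−2)) and nonnegative coefficients. Retain calls reaching the smallest t for which ΣE/ΣT over c ≥ t is below 0.1. Set aside any cell lacking a successful, decaying fit.

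Finally, test both the strict and tolerant rules on your volunteer's phaseable inherited heterozygous deletions to see what each recovers.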